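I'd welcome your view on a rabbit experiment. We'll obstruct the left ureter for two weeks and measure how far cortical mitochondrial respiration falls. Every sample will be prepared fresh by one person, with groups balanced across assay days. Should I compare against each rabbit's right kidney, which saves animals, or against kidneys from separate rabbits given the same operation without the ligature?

Most people would worry that separate animals bring batch differences, but balancing groups across days takes care of that.

I'm more concerned that your intervention can reach one of the proposed controls. A zero point that responds to the experiment shifts every result measured from it. Plant biologists set the floor of a fluorescent peroxide sensor with a reducing agent, yet in leaves with disturbed redox balance that agent can oxidise the sensor, probably by provoking peroxide production. The floor rises, and oxidation is understated.

The right kidney would be your zero for damage, while taking over the left's filtration and sharing its blood. If its respiration falls, obstruction will look milder than it is, however closely your replicates agree.

Choose the separate, sham-operated rabbits. In mice, 14 days of obstruction can substantially impair mitochondria on the untied side, so matching kidneys may both be affected. Whether rabbits do the same needs checking, so collect the right kidneys as well. Keep the shams for the same two weeks, and run all three groups together at equal protein concentration. Use both pyruvate plus malate and succinate plus rotenone, because one can look normal while the other is depressed. Estimate the effect against sham, and call the right kidney normal only where its confidence interval against sham excludes a meaningful difference.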